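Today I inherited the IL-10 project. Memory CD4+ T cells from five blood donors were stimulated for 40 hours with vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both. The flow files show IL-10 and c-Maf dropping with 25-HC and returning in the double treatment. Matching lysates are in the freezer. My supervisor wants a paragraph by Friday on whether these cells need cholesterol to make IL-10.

To call this a shortage, I need the pathway to have stayed off in the double treatment. I cannot assume that, because soluble cholesterol can undo 25-HC's repression of SREBP-2 targets, for reasons still unknown.

So the lysates come first. I'll run LDLR, HMGCS1, FDFT1 and DHCR7 qPCR across all four arms, take ΔCt as target Ct minus reference Ct, and scale each 2^(−ΔCt) to that donor's vehicle.

Should the rescued cells still have low transcripts, I'll argue for probable bypass. Should expression be back, I can't choose among extra cholesterol, renewed synthesis and neutralised 25-HC, or dismiss intermediates. My paragraph would then say that cholesterol counteracted 25-HC and IL-10 followed biosynthetic gene expression. Either way, c-Maf is only a candidate mediator.

Afterwards I'll propose an atorvastatin titration around 5 µM, with and without 250 µM mevalonate, since reversible suppression would support a need for pathway activity. Prenyltransferase inhibitors would probe the side branches. I won't claim depletion without measuring cholesterol, or altered flux without isotope tracing.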